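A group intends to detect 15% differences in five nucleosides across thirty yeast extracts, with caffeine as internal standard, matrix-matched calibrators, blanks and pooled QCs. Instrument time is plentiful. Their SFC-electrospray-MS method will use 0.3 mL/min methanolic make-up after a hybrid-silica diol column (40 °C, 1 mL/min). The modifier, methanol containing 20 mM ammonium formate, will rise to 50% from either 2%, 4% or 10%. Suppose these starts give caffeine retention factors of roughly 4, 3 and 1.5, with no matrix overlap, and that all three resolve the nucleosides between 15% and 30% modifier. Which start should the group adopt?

The mass spectrometer registers ion current for each nucleoside and for caffeine at different moments in the gradient. The group wants their ratio to represent concentration. That requires separated peaks, reproducible ionisation, and a caffeine response that moves with the nucleoside responses when the source drifts. Separation is given for all three starts. What is assumed is that caffeine, eluting earlier, experiences a spray similar enough to stand in for the analytes.

At 2%, 4% and 10% modifier, total methanol flow including make-up is about 0.32, 0.34 and 0.40 mL/min. If the make-up contains no salt, ammonium formate in that liquid is about 1.3, 2.4 and 5 mM. The nucleosides emerge in 0.45 to 0.60 mL/min at roughly 7 to 10 mM. Caffeine will elute somewhat above each starting composition, depending on the ramp, but the highest start should place it closest to the analytes. The make-up largely removes the danger of a solvent-starved spray at any start, although it does not erase these differences. A 2% start also requires the pump to meter only 20 µL/min, in a region where retention is especially sensitive to composition. That risks adding variability to the denominator of every result.

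The attraction of a lower start is greater retention, which ordinarily keeps the standard clear of unretained material that suppresses ionisation. Here, however, caffeine has no matrix overlap even at a retention factor of 1.5, so further retention buys little. A stronger start could also compromise the nucleoside separation, but all five are stated to be resolved. Plentiful instrument time makes a longer gradient affordable without making it more precise. Caffeine remains chemically different from the nucleosides whichever start is used, but the matrix-matched calibrators account for steady response differences, and the pooled QCs will already show whether precision supports a 15% comparison.

The group should adopt the 10% start and run the method with its existing controls.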